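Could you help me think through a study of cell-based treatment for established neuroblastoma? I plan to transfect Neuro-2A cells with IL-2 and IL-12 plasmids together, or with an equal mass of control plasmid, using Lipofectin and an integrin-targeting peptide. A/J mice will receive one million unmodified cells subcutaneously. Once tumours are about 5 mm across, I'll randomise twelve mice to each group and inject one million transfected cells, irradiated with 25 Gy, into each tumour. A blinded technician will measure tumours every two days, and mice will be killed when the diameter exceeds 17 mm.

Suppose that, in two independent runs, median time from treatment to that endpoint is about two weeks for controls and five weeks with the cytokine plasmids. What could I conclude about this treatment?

I'd start with what differs between the groups. Both receive an intratumoral injection of irradiated cells, lipid, peptide and the same mass of DNA. Needle injury, dying tumour cells and innate responses to plasmid are therefore shared, leaving the cytokine genes as the relevant difference.

I wonder whether 25 Gy could damage the plasmids or suppress protein production. That dose produces roughly a thousand double-strand breaks in a mammalian genome, or one per several million base pairs. This is enough to stop sustained division, but a plasmid of several thousand bases has only about a one in a thousand chance of such a break, and most copies will escape lesser damage too. Irradiated cells generally keep secreting protein for days. To undermine the treatment, irradiation would have to remove most of that output, which would shrink the benefit and could not create it. An ELISA on irradiated cells would define the dose, but the comparison holds without it.

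I also ask whether the injected cells could distort the measurements. A million cells occupy roughly one or two cubic millimetres, against about 65 for a 5 mm tumour, and they cannot expand appreciably. Inflammatory swelling would be temporary and, if anything, would bring treated mice to the endpoint sooner. Neither explains a three-week delay.

So I would conclude that a single intratumoral injection of irradiated Neuro-2A cells carrying IL-2 and IL-12 plasmids reproducibly slows established subcutaneous tumours in A/J mice, extending median time to the size endpoint about 2.5-fold over control-transfected cells. An immune mechanism is likely, though not demonstrated. I couldn't say whether both cytokines are needed, or whether the cells act as a vaccine or simply as a local cytokine source. Claims of cure, lasting immunity or activity against metastases would need long-term survivors, rechallenge or distant tumours.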